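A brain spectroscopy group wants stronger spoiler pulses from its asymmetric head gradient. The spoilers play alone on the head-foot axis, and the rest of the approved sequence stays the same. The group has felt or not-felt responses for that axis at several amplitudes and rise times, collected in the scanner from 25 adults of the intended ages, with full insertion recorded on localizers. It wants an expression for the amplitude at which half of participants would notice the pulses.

Thresholds can mislead when bench values are carried into the scanner, above all on the face-stimulating left-right axis, where footward placement and older volunteers inflate them most. Here only the head-foot axis changes, and it was measured under the conditions of use. The ordinary derivation applies.

A person reports sensation when the zero-to-peak amplitude G exceeds their threshold. Suppose thresholds follow a logistic distribution with median m and scale s. The probability of sensation is then P = 1/[1 + exp(−(G − m)/s)], so logit(P) = (G − m)/s.

Let m be linear in zero-to-peak rise time τ, with its intercept and slope depending on mean-centered covariates φₖ, such as age and axial offset. Collecting constants gives

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

Fit this to all responses, including those from people who never felt anything. At P = 0.5 the left side vanishes, leaving

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

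The group can evaluate this at its intended ages and full insertion, then apply its usual margin. This change requires no new left-right measurements.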